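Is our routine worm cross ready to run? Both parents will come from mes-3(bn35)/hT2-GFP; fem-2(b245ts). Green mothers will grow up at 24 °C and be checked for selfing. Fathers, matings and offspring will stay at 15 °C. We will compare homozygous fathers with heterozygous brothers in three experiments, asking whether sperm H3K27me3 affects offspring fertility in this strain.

Best answer: With any single-condition test, I ask whether the condition is too forgiving to expose a defect. That happens when a necessary second challenge is missing. Here, mothers feminized with fog-2 might give fertile offspring and make the mark seem irrelevant.

Yours are both mes-3/+ and fem-2(ts), exactly the combination reported to be required, and your temperatures are those known to work. Your question is also confined to that strain.

Go ahead unchanged. Score homozygous and heterozygous daughters separately, expecting most of both to be sterile with unmarked sperm and few in the controls, and give the maternal genotype and temperatures with your result.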